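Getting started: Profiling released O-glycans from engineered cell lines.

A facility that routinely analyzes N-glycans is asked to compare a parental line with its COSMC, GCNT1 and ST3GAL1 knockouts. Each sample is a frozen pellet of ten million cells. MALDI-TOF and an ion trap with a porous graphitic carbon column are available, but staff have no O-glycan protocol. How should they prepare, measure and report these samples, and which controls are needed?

Release the O-glycans by reductive beta-elimination and analyze them by negative-mode carbon LC-MS/MS, which separates isomers. Permethylation with MALDI-TOF is a good alternative for rapid composition screening.

- Lyse the pellets, immobilize about 50 to 100 µg of protein on PVDF, and remove N-glycans with PNGase F.
- Incubate in 50 mM sodium hydroxide with fresh 0.5 M sodium borohydride for 16 hours at 50°C.
- Neutralize with acetic acid in a hood, desalt by cation exchange, evaporate repeatedly from methanol to remove borate, and clean up on carbon tips.
- Run 0 to 40% acetonitrile in 10 mM ammonium bicarbonate over about 45 minutes, scanning m/z 380 to 2000.

Practice on bovine fetuin first, then include it in every batch with a reagent blank and a medium control, as serum contributes O-glycans. Request three independent, PBS-washed pellets per line, ideally with rescued lines.

Expect loss of most or all of cores 1 and 2 without COSMC, reduced or absent core 2 without GCNT1, and less core 1 galactose sialylation without ST3GAL1. COSMC is only the synthase's chaperone, so a true knockout can retain a little core 1. This may not hold in every line, so check any such peaks against the medium control. This workflow misses Tn, so reserve lysate for a VVA blot.

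Report composition, retention time, MS/MS evidence and relative abundance with replicate variation, following MIRAGE guidelines. Include signal against a spiked standard, because percentages hide overall losses.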